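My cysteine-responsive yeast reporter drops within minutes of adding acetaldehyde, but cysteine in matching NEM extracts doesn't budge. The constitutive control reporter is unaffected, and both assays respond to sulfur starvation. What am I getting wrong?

Possibly nothing, as both assays could be right. Acetaldehyde reversibly condenses with cysteine to form 2-methylthiazolidine-4-carboxylic acid (MTCA), lowering the free cysteine your reporter sees. During extraction, dilution and even mild NEM trapping can pull that cysteine back out, so you measure free plus released cysteine. Starvation depletes the whole pool, so both assays respond.

The quickest test needs no cells. Preincubate 100 µM cysteine with and without your acetaldehyde dose at pH 7 in sealed vials for 30 minutes. Confirm MTCA formation by LC-MS (m/z 148.04, positive mode), then run your NEM protocol. Full cysteine recovery despite substantial adduct formation shows that the assay hides sequestration.

Next, filter and cold-extract treated yeast without NEM, and measure MTCA promptly against a standard. Add labelled cysteine at the quench to reveal adduct formed during extraction. In parallel, try NEM for 1, 5 and 30 minutes before acidifying, with untreated controls. A deficit that disappears with longer incubation supports release, though fast release could leave all three unchanged.

For longer exposures, the stable conjugates of cysteine with triose phosphates (m/z 194.048) may track free cysteine in NEM-free extracts. They can miss a drop within minutes and are unproven in yeast, so check that they fall with starvation and that acetaldehyde leaves triose phosphates steady.

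If little MTCA forms, suspect a direct effect of acetaldehyde or pH on the sensor, which a constitutive control can miss. Check with a cysteine-insensitive sensor variant, if available. If the reporter is transcriptional, check its mRNA, since a fall within minutes requires very fast protein turnover.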